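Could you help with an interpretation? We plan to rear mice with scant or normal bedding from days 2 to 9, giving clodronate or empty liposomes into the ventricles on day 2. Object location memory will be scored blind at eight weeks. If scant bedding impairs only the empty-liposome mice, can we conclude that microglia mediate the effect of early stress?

Your evidence that stress does harm would come entirely from animals given something else too. A control treatment that acts on the cells under study may make an otherwise tolerable insult damaging. Removing those cells then blocks the joint effect, which looks just like mediation.

Microglia engulf empty liposomes, and limited evidence in newborn rats indicates that this alters them. In mice it's a suspicion, but clodronate could be preventing a deficit that your injection helped create, exaggerating the roles of both stress and microglia.

Add saline and uninjected mice under both bedding conditions, and compare the stress effects using interaction contrasts within each sex. A similar deficit in all three controls, shrinking with clodronate, would support your conclusion. Without those groups, say that stress impaired mice given empty liposomes, that depletion prevented this, and that the deficit may require the liposomes or procedure.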